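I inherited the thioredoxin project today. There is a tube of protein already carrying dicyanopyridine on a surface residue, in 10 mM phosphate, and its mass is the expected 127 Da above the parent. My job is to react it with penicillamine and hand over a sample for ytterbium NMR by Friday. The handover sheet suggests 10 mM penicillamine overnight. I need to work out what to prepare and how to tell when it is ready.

A quick job would have me labelling the tube as finished while its nitriles were probably still unreacted. The sheet's conditions would suit related cyanopyridine ligations, but this conjugate needs concentrated aminothiol and salt together. Salt alone would likely get me only halfway.

So I will exchange into 50 mM Tris-HCl with 300 mM NaCl. My final mixture will hold 50 µM protein, 0.5 M penicillamine and 10 mM TCEP in that buffer, adjusted to pH 7.5, for 30 minutes at 25 °C.

Each addition contributes 132 Da, so I want the parent mass plus 391 Da. If I see plus 259, I will recheck both concentrations before extending the incubation. I cannot predict how strongly salt affects this particular protein, so the mass decides when I return to low salt.

For the absorbance at 280 nm, I must add 5400 M⁻¹ cm⁻¹ to the protein's coefficient. Then I can add about 0.6 ytterbium ions per tag.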